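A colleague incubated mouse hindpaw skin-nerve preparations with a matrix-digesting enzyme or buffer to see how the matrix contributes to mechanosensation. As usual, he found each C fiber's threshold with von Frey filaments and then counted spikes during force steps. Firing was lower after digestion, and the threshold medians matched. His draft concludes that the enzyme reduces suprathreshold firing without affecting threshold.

Remeasure threshold as the force at the first spike during a continuous, feedback-controlled ramp, trying 0 to 100 mN over 10 seconds with rate and tip matched between groups. Filaments round thresholds upward in roughly twofold jumps, so equal medians can conceal a rise that explains the lost firing. The conclusion needs a confidence interval excluding any meaningful shift. Test filaments alongside, since the case for ramps is still indirect. Meanwhile, the draft should read, "Evoked firing fell and filaments detected no threshold change, leaving an effect on threshold unresolved."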